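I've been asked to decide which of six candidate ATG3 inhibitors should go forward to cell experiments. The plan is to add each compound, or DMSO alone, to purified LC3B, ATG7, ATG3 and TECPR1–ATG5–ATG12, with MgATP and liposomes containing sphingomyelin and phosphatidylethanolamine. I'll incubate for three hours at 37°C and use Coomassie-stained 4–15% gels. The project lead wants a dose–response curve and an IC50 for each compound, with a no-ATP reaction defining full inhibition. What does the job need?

A quick reading of whole-reaction lanes could make me discard a good inhibitor. Even if a compound stopped ATG3 entirely, ATG7 and ATP would still make a soluble form of LC3B that runs at the LC3B-II position. I'd mistake it for surviving activity and call the inhibition partial. The proposed baseline makes this worse, because without ATP neither fast species forms. A perfectly selective ATG3 inhibitor wouldn't reach that baseline.

So full inhibition has to be defined by leaving out ATG3, and I need to measure the product that's on the membranes. My steps will be these.

1. I'll run each dilution series with a vehicle reaction, a no-ATG3 reaction and a no-ATP reaction, all at the same DMSO concentration.
2. I'll centrifuge everything before any detergent or sample buffer goes in, using 15 minutes at 68,000 rpm in the TLA100.1.
3. I'll take off the entire supernatant and save it. It holds the soluble fast form and LC3B-I, and the pellet holds LC3B-II. Unpelleted liposomes would pass for inhibition, so if they sediment badly I'll try a longer run or flotation.
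4. I'll adjust the two fractions to an identical volume in sample buffer, load equal volumes and stain.
5. For every tube, I'll work out P = 100 × fast pellet band / all LC3B bands across both fractions. The fast band in the supernatant counts only toward the total.
6. Being in the pellet doesn't prove lipidation, so I'll remove the no-ATG3 background before normalizing:

   % inhibition = 100 × [1 − (P with compound − P without ATG3) / (P with vehicle − P without ATG3)].

I'll fit the IC50 curves to those inhibition values and use them to choose the compounds that go into cells.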